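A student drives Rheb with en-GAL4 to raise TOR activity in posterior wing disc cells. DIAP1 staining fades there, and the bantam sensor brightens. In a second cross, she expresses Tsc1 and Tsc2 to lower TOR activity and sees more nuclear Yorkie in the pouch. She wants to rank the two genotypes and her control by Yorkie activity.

1. Which transcriptional reporters should she measure first?

She should measure fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer, confirming that Yorkie knockdown lowers them. If readouts conflict, she should measure enhancer occupancy by chromatin immunoprecipitation.

2. Why are two agreeing targets insufficient?

High TOR can lower DIAP1 and bantam without detectably reducing Yorkie activity. Both oppose apoptosis, so a death-promoting response could suppress them together.

3. Should the second cross rank highest?

Localization cannot justify that. Low TOR makes pouch Yorkie more nuclear and less phosphorylated while its target binding and output fall.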